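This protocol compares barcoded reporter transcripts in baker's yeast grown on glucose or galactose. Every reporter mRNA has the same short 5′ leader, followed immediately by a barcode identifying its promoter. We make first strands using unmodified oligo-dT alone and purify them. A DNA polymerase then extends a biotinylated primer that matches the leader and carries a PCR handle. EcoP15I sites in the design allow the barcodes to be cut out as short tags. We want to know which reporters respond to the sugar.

1. **Keep the unmodified oligo-dT.** It needs 5′ biotin-TEG in tag libraries made by template switching, where primer-derived byproducts may pick up the switching oligo's biotin and handle. Our handle arrives by ordinary priming on a known leader, after reverse transcription has ended. There is no switching oligo, so that precaution does not apply.

2. **Digest with EcoP15I and bind to streptavidin.** The leader primer's biotin holds the barcode fragment while the remaining cDNA washes away.

3. **Ligate an adaptor with a degenerate two-base 5′ overhang.** The mixed bases accommodate different cut ends.

4. **Amplify from the handle and adaptor, then gel-purify the expected band.** Use as few cycles as practical to limit bias between barcodes.

5. **Sequence and convert to counts per million.** Divide each barcode's count by all assigned counts and multiply by one million. Transcript length does not enter, since each molecule has one barcode.

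6. **Compare sugars across replicate cultures.** Normalize to each barcode's abundance in DNA from the same culture, so that growth differences are not mistaken for regulation.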